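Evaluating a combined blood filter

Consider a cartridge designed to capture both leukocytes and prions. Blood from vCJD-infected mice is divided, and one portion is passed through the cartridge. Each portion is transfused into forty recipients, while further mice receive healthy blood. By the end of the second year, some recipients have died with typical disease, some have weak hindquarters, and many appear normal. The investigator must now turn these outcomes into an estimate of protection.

Prion infection acquired from blood does not always mark the brain or spleen with abnormal prion protein (PrP). Deposits may be demonstrable only by spinal cord immunohistochemistry, and some sick mice carry transmissible disease with none detectable anywhere. Such presentations are proportionally commoner with plasma than with buffy coat. A cartridge that removes cells could thus earn credit for merely changing the disease.

Accordingly, record weakness and examine every recipient. Supplement brain and spleen blots by immunostaining both organs and the cervical, thoracic and lumbar cord. Assess vacuolation blind against the aged controls. Include normal-looking survivors: silent spinal infection is known after primate blood, and only staining will show whether mouse blood produces it here.

Next, form three nested counts. The first contains blot positives, the second adds mice with specific deposits, and the third adds suspected cases with unexplained signs or excess lesions. Otherwise negative mice without cord sections are indeterminate. For each count, protection is 1 − (filtered attack rate / unfiltered attack rate), reported with its confidence interval. A downward trend points to atypical breakthrough.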